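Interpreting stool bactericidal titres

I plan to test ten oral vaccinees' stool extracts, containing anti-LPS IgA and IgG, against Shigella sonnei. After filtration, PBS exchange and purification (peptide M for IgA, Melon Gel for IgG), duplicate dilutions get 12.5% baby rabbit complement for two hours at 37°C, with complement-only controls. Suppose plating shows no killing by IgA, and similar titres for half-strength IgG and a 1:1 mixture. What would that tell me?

Your 1:1 mixture contains the same IgG concentration as the half-strength IgG, so that comparison isolates the effect of adding IgA. Extra killing would raise the titre, and blocking would lower it.

Cross-contamination deserves a thought, since stool can contain roughly ten to a hundred times more IgA than IgG. However, IgG in the IgA fraction would produce killing, and you see none. IgA in the IgG fraction is unlikely to explain its activity, because IgA binds C1q poorly and the enriched IgA is itself inactive. To conceal blocking, carryover would have to rival the IgA you deliberately add. At an illustrative 10%, mixing still raises IgA about elevenfold, so substantial competition should show.

Could something run out? Assuming roughly a thousand bacteria per well, with about a million LPS molecules each, there are around a billion targets. Complement at 12.5% supplies roughly a trillion C3 molecules or more per well, and acts within tens of minutes, so neither supply nor your two hours should be limiting, particularly as IgG kills. Specific antibody at 1 ng/mL supplies only a few hundred million molecules per 100 μL, so IgA near the endpoint may occupy too little LPS to compete. That limits extrapolation to higher IgA concentrations, but leaves your comparison valid.

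Provided the complement-only controls survive, the result indicates that the IgG fraction carries the bactericidal activity, while IgA neither kills nor appreciably enhances or blocks killing at the tested ratio with rabbit complement. IgA could still protect in the gut through agglutination or exclusion, which this assay doesn't assess.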